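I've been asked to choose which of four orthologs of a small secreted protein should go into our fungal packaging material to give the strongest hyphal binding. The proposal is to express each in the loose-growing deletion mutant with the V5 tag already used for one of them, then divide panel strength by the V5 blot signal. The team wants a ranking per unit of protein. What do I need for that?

I need to know that I'm ranking the orthologs themselves. An identical tag at an identical site can spare one small secreted fungal protein and inactivate its relative, so my best candidate could come last despite a strong band and normal location. I'll test each fusion for rescue beside its own untagged version, using about three independent lines, with empty-vector and wild-type controls. Host, signal peptide and regulatory sequences will match. Only fusions that perform like their untagged partners will enter the ranking, and for the rest I'll first try another tag.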